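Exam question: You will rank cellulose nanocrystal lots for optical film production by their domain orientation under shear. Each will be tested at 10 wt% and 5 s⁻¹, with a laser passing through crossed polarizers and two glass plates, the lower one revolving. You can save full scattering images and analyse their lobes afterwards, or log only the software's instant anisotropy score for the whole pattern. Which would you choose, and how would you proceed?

Model answer: Both methods collect light that has passed through moving machinery as well as the product. Machinery can impose a directional signal of its own, and once a measurement has been reduced to one number, the sources can no longer be separated.

In this geometry, the plates or optics may add thin streaks along the vorticity axis, which crossed polarizers do not reliably block. The score would count them as flow alignment. A poorly oriented lot could then outrank a better one because of the glass through which it was viewed.

I would save the images, since they allow instrumental streaks to be located and excluded. Before testing, I would image the empty plates with the production settings at several angles around a revolution, as a streak can be missing at any one angle. After cleaning and rechecking, I would mask any surviving artifacts, holding the sectors constant across lots and treating their pixels as missing. I would then compare azimuthal profiles within a fixed q band, ranking only those lots whose lobes are reproducible and stay put when the mask is slightly widened.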